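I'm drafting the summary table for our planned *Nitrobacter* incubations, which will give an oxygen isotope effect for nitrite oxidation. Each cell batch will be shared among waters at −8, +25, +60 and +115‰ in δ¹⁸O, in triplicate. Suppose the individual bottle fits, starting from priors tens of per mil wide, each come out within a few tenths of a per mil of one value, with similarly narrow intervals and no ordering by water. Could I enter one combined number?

Yes, I could. Pooling misleads when fitted effects drift with the water label, as they do in dense Scalindua cultures, or when the fits agree only because they echo their priors. In the case I'm imagining, separate estimates match across more than 120‰ of water δ¹⁸O, and their intervals are far tighter than the priors. Those are the conditions for combining them, so I have no drift to carry forward. I'll pool the bottles as usual and enter one value with its uncertainty, stating the span of waters that it covers.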